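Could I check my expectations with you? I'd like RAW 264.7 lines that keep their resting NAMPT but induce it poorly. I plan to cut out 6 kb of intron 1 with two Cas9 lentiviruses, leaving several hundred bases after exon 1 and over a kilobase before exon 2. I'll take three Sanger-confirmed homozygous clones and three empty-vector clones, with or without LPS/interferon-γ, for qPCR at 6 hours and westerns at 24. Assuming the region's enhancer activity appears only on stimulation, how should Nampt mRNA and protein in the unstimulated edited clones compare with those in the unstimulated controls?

The cut removes intronic sequence as well as the enhancer, so splicing is the first thing to consider. The donor needs only the first few intronic bases, and the branch point and acceptor normally lie within a few dozen bases of the next exon. Your margins comfortably preserve them. The new junction would have to create an efficiently used cryptic splice site to reduce expression appreciably, which is unlikely. RT-PCR from exon 1 to exon 2 would check this easily.

The lentiviruses and selection could also activate macrophages, bringing the enhancer into play in supposedly resting controls. That would require sustained signalling, whereas the response to transduction should fade during the weeks of clonal expansion. Your empty-vector clones share that handling, and any remaining variation between clones is likely to be modest scatter.

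Unstimulated edited clones should therefore have about the same Nampt mRNA and protein as unstimulated controls, with protein of normal size, because the promoter and coding sequence remain intact and the enhancer is silent at rest. The difference should emerge with LPS/interferon-γ, as weaker induction of mRNA at 6 hours and protein at 24.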